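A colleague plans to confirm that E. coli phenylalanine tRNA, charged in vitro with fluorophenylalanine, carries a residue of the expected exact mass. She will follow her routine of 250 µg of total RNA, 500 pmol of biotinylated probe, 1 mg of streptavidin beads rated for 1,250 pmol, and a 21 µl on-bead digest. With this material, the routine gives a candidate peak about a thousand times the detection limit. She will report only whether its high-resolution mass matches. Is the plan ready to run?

The beads have two and a half times the capacity that the probe requires, so half as many would cover it. In a digest this small, that doubling costs about 60% of the signal, at least for this tRNA on the one magnetic product where it is established. The loss matters when peaks approach the detection limit, or when samples with unequal bead amounts are compared for charging.

Neither applies to her. She wants an identity, and her peak is about a thousand times the detection limit with those beads already in the tube. Whatever causes the loss, recovering less product does not change its mass. She can follow her routine:

1. Hybridize the RNA and probe for one hour at 50°C in 500 µl of 2× SSC, pH 4.8. Let the mixture cool, collect it on the usual 1 mg of beads, and wash.

2. Take up the beads in 10 µl of the same buffer. Digest for ten minutes at room temperature with 11 µl of RNase A at 1.51 U/µl in 200 mM sodium acetate.

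3. Stop the reaction with 2.2 µl of 50% trichloroacetic acid, wait ten minutes, and centrifuge at 21,000 × g for another ten.

4. Analyze the supernatant by high-resolution LC-MS. Compare the measured mass of the 2′ and 3′ isomer peaks with that calculated for fluorophenylalanyl-adenosine, using the instrument's normal tolerance.

5. Process one control without RNase and another with an unrelated probe. Neither should contain the product, which ties the peak to digestion of the captured tRNA.

Comparing bead masses would use up material without altering her answer, and she has no need for additional RNA. The plan is approved with the bead amount unchanged.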